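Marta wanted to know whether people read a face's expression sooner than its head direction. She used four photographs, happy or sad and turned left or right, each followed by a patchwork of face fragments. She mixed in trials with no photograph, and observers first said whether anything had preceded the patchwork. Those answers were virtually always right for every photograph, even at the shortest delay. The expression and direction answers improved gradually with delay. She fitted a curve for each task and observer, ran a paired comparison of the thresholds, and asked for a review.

Marta's analysis is appropriate. The thing to look for in a design with so few stimuli is whether some of them vanish behind the mask more often than the rest. Had both sad faces often gone unseen, for example, observers could have answered "sad" on every seemingly empty trial. Expression would then have looked faster than direction without being processed any sooner, and she would have needed to equalise detection photograph by photograph.

Here, however, observers told every photograph from a blank even at her shortest delay. The patchwork makes the details hard to read, but it leaves essentially no trials on which a face goes unseen. Ceiling performance would be poor evidence if it came from an easier pilot, but hers comes from the very trials she analysed.

She should keep the common display settings and the paired comparison, check that the curves fit, and give the threshold difference with a confidence interval. Her conclusion should be confined to these photographs, whose expressions and head turns may differ in distinctiveness.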